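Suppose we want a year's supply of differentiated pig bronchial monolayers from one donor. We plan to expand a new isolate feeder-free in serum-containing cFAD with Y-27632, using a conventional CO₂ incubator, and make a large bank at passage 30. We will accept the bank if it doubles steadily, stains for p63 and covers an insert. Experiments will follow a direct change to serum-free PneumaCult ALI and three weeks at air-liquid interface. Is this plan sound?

The procedure can be worked out by following a culture from flask to finished monolayer.

1. The cells first multiply, then cover an insert, and finally have to stay together while differentiating. After about 30 passages at ambient oxygen, these pig cells can complete the first two stages normally and still disintegrate within roughly two weeks at the interface. All three acceptance criteria could therefore approve an unusable bank.

2. Affected cells fail whether differentiation takes place at low or ambient oxygen, and Y-27632 does not rescue them. They bring the defect with them, so the change must be made during expansion.

3. Cells expanded at 2% O₂ do sustain differentiated cultures. They might tolerate serum withdrawal better, or a poorly differentiating clone might take over an ambient culture by chance. Neither explanation is established, and the choice of oxygen rests on the outcome alone.

4. The passage at which trouble begins is unknown, so no safe point for a later transfer can be calculated. Start from isolation at 2% O₂, 5% CO₂ and 37 °C. Use 75:25 DMEM:F12 with 10% fetal bovine serum, the cFAD supplements and 10 µM Y-27632, on collagen I at 10 µg/cm². Growth will be about as fast as usual.

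5. Monolayers from these cells generally develop gaps without the inhibitor. Keep it at 10 µM during differentiation, which is done at ambient oxygen. Expect high resistance, cilia and mucins, though less mucin than early cells make.

6. Since only differentiation shows that the bank is usable, test it at passage 30. Track attachment and resistance for 21 days and confirm cilia and mucins.

The plan is not sound as written. Move the whole expansion to a tri-gas incubator at 2% O₂ and accept the bank on function. If that equipment is unavailable, build the bank at around passage 2.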